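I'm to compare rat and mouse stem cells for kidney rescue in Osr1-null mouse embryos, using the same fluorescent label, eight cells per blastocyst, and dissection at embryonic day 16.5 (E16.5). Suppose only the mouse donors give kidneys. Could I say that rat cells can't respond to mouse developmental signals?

I'd be inferring that something never formed from its absence days later, which fails whenever it can be lost in between. In worm embryos, an assembled but inactive DNA-unwinding enzyme can disappear before mitosis, possibly through instability, mimicking failed assembly.

What could I lose? Rat rescue needs around 30–40% donor cells in the tail, and those embryos reportedly don't last beyond E14.5. Mouse donors impose no such deadline. I'd be mistaking a survival difference for a signalling defect.

So I'll collect both groups at E13.5, genotype them, run tails through the flow cytometer, and plot kidney number against chimerism. If no rat-injected null reaches that range, I'll call absent kidneys inconclusive. Any kidneys I find can show their differentiation over five to seven days in filter culture.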